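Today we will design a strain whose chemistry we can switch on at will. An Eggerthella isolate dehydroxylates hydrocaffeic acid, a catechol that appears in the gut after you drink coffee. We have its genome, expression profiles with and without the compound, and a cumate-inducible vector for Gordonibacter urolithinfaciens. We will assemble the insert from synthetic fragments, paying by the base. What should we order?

Most people would order the three subunits and perhaps a chaperone. The flaw is that this trusts annotation to reveal what the enzyme needs, and no promoter can transcribe a partner you never ordered.

Consider its relative, dopamine dehydroxylase. Beyond the catalytic and iron–sulfur subunits, it needs five genes, dadhD through dadhH. You might guess the TorD-like chaperone and the two membrane ferredoxins. Would you pay for a helicase-domain protein and a hypothetical protein? Both are essential, even though our host has dehydroxylases of its own. Meanwhile, the predicted membrane anchor is optional.

So first, and above all, order every neighbor that responds to the substrate. If you had no expression profiles, you would order the whole cluster, aligning related clusters to find its edges. For dopamine, that means dadhA through dadhI, plus dadR and dadS.

Second, see whether your enzyme sits in a row of dehydroxylases. Shared helpers may lie at one end and be expressed constantly, so your profiles would not flag them. Include them, and resist borrowing from elsewhere. The catechin helpers cannot run the dopamine enzyme.

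Third, build two versions, one with native regulation as your benchmark and one under cumate control. Verify that the second still transcribes its accessory genes. Cumate may free you from an activator such as DadR, but keep the helicase-domain gene.

Fourth, measure the product by LC–MS/MS, since a cell can be full of inactive enzyme. If you find protein without product, suspect maturation or electron transfer. If you find neither, examine regulation and the helicase-domain gene.

Only then should you economize. Remove genes individually from the working construct, and test again when you combine removals. Our detailed knowledge rests on one locus in one host, with mechanisms still only predicted, so those deletions are how you learn what your enzyme requires.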